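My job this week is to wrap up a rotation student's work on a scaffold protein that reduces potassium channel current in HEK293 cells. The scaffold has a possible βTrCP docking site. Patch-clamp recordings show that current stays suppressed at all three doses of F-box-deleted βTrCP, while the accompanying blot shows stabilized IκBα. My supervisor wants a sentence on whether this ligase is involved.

My sentence will say "unresolved." This construct can protect IκBα yet miss a dependent target at any dose, though how often is unknown. I will knock out both βTrCP paralogs and restore each separately, because adaptors can favor one, as HIV-1 Vpu favors βTrCP2. If the ligase is required, current without scaffold divided by current with it should approach one, then rebound with add-back. I will also record a docking-site mutant beside wild type in every line. They should match in the knockout, unless the mutation disturbs other partners too.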